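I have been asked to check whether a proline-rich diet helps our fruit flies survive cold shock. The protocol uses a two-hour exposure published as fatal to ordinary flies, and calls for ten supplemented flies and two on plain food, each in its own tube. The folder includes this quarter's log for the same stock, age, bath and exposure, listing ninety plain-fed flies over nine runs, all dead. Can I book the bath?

Claims of total lethality arise when every untreated animal tested dies, even if only one was tested. With so little behind the claim, half my flies might live unaided, and I would need a full control group. Here, though, the log gives ninety recent deaths under our exact conditions. The one-sided 95% upper limit on untreated survival is 1 − 0.05^(1/90), about 3%. Several survivors among ten would be convincing even at that limit. I will book the bath as planned, assign flies randomly, and let the two controls check the run.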